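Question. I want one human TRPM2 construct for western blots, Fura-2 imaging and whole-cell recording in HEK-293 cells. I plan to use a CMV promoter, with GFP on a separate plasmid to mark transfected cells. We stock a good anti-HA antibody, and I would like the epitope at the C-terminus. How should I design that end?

Best answer. You are attaching something to a working part of a protein whose activity you want to measure. Extra bulk or charge there can spoil native contacts without lowering abundance. The worm protein LIN-28, for instance, accumulates normally with a fluorescent tag, yet is weakened enough to hide the defects that its overproduction should cause.

Human TRPM2 ends in NUDT9H, a domain required for gating, so a tag chosen for bright blots could cost you both functional assays. How much it tolerates has to be learned by experiment. Three HA copies nearly erase the H2O2 response and sharply cut ADP-ribose currents, probably by disturbing that domain, although the channel reaches the surface. One copy leaves it largely functional.

Omit the native stop, and design your reverse primer to encode one in-frame HA and then an immediate stop, ahead of the cloning site. Compare with untagged channel at 0.2 and 0.6 mM ADP-ribose, keeping pipette calcium equal. If the blot is faint, load more protein instead of adding repeats.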